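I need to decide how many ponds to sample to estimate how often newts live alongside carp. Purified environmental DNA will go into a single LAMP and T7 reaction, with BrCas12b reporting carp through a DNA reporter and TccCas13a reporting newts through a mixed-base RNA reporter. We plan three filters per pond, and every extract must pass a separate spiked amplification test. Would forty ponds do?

Inhibitors are the usual fear with pond water, but the spiked test covers them. What my estimate really assumes is that two signals made in one liquid are independent. If either enzyme can act on the other's substrate, one target yields two positives, and more sampling only makes the false association more convincing.

BrCas12b can cut RNA as well as DNA. Carp could thus create apparent newts, inflating the very overlap I am measuring. Reports of false signals in combined Cas12b and Cas13a assays are mixed, so for our mixture this remains a suspicion.

Before fixing the pond count, I will run abundant synthetic carp target alone in the full mixture and compare its RNA channel with a blank. A flat trace lets the design stand. A rise that survives leaving out Cas13a means TccCas13a can serve only as an internal control. I would then move to AapCas12b with a poly(T) reporter and HheCas13a with poly(U), once HheCas13a has shown a usable one-pot signal. AapCas12b can also cut mixed-base RNA, but it spares poly(U), which I cannot assume of BrCas12b without screening it.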